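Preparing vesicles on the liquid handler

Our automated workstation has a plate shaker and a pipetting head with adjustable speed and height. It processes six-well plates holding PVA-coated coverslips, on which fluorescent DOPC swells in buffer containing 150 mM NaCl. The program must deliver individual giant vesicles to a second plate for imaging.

1. Coat each coverslip uniformly with just 1.3 µg/cm² of lipid. Saline produces attached hemispheres that crowd together unless lipid is sparse.
2. Disable shaking, and never tap or sonicate the plate. Jolts dislodge clusters, while ultrasound yields small, defective vesicles.
3. Program slow 200 µl aspirate and dispense strokes just above the coverslip, because mild flow lifts vesicles off individually.
4. Image one well's harvest before running the rest, since these starting values have only qualitative support. Decrease the lipid if rings are bunched, and slow the strokes if tubules appear.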